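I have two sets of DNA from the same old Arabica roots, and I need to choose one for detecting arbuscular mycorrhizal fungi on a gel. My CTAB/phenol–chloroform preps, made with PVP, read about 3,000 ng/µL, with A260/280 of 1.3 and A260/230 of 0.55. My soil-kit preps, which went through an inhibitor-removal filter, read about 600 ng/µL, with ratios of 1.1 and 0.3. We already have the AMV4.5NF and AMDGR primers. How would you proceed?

Most people would reach for the CTAB tubes, since all their numbers look better. Those numbers cannot rank the preps for PCR, because absorbing ultraviolet light and inhibiting polymerase are different properties. I would expect the filtered kit extracts to work, whereas CTAB extracts can fail even with PVP. The evidence is modest, so run both side by side.

Use the reading divided by 20 as your dilution factor, giving 30-fold for the kit and 150-fold for CTAB. The kit reading probably exaggerates the DNA, but a short target present in many copies tolerates that. Amplify 2 µL in 25 µL with Taq and 1 µM of each primer. Program 35 cycles with 45 seconds at 95 °C, 45 seconds at 58 °C and one minute at 72 °C.

Keep whichever set gives a sharp band around 300 bp while the no-template lane stays blank, and verify the product by sequencing. A CTAB failure could reflect inhibitors or excessive dilution. To find out, try stronger and weaker template and spike a reaction with DNA known to amplify. If the kit set works, further purification is unnecessary for this assay.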